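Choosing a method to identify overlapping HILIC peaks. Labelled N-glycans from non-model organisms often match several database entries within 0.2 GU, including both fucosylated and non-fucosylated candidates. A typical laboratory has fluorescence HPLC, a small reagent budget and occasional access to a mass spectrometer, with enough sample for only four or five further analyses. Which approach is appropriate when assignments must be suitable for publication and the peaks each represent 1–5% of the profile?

The best choice is HILIC with fluorescence detection coupled to MS/MS, supported by two or three targeted digests. Fucosylated and unfucosylated candidates differ in mass, so one run can distinguish them across the whole profile, even where they coelute. GU matching cannot, and databases represent non-model organisms poorly. Digests alone are also risky, because shifts of 1 to 5% peaks are hard to trace in a crowded profile.

Spend the first aliquot on LC-MS/MS of the undigested pool, using the same amide column and ammonium formate gradient (typically 50 mM, pH 4.4) with a dextran ladder so that peaks can be matched. Give the operator a list of candidate masses, and allow for pentose, methylation, sulfate and phosphorylcholine when interpreting the data. Rehearse on a similar amount of labelled IgG glycans first.

Use the next two aliquots for overnight digests at 37 °C, chosen to separate the remaining candidates and read by fluorescence HPLC. Where MS shows fucose, these are usually bovine kidney fucosidase and an α1-3/4 fucosidase. Where it suggests terminal GlcNAc instead, use β-N-acetylglucosaminidase alone. Test each on standards for activity and side activities. Bovine kidney fucosidase can carry trace glucosaminidase, and losing either GlcNAc or core fucose shifts a peak by about 0.5 GU, so switch to recombinant enzyme if it moves a non-fucosylated, GlcNAc-terminated standard under the same conditions. Use the fourth aliquot as a buffer-only control, and reserve the fifth for MS of any ambiguous digest. Fucose can migrate during fragmentation of protonated ions, so those spectra alone should not establish its position. Core α1-3 fucose resists most fucosidases and is not released by PNGase F, so its absence means little unless PNGase A or chemical release was used.

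If only MALDI is available, collect the peaks from one HPLC run, dry them and measure each fraction. Fluorescence detection is nondestructive, so collecting from every run stretches the sample. Where candidates are isomers, porous graphitised carbon LC with negative-mode MS/MS is more informative, while rerunning fractions on C18 is the cheapest second separation.

For publication, report GU, mass, key fragments and digest response for each peak, following the MIRAGE guidelines. Quantify by fluorescence, report unresolved peaks as mixtures, and give only compositions where linkage evidence is missing.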